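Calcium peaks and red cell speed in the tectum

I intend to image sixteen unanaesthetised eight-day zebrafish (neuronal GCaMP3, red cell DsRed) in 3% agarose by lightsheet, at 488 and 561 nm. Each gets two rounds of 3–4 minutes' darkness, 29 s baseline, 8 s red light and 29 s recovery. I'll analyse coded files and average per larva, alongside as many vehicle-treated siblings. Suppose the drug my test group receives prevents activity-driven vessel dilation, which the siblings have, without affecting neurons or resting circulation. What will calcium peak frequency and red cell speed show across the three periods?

Using flow as a readout of neural activity comes from mammalian work, and it relies on a working sensory pathway and vessels that respond to local signals. Eight-day larvae have a functional visual tectum, and you specify that the siblings show activity-driven dilation, so both requirements are met. Dilation of the supplying vessels lowers resistance and should speed red cells through the tectal network.

Testing each larva twice could let habituation or lingering dilation alter the second round. To change the answer, though, this would have to erase or reverse the response. An eight-second stimulus followed by recovery and several minutes of darkness is a mild exposure, and the vascular response should subside within that interval. The second response may be slightly smaller, but both groups get the same sequence, so this would trim the averages without creating a drug effect. You can check by comparing rounds before averaging.

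An awake larva could also respond to the light with a faster heartbeat, raising speed without local dilation. This would have to rival the local response to hide the group difference. With a brief red stimulus against constant imaging illumination, I would expect at most a small residual rise, shared by both groups.

Calcium peak frequency should therefore be similar in the two groups throughout: low at baseline, increased during the red light, and falling back during recovery, perhaps after a brief response to the light going off. Red cell speed should start at the same level in both. In vehicle siblings, it should rise modestly after a lag of seconds, probably peaking late in the stimulus or early in recovery before declining towards baseline. In treated larvae, it should stay close to baseline across all three periods, despite their normal calcium response.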